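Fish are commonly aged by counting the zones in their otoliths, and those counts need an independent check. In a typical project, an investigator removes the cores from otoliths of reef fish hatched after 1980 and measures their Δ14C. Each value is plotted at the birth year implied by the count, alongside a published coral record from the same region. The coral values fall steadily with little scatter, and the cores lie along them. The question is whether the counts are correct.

Nothing on this plot comes from a fish of known age. Even a tightly fitting coral record can sit above what local fish record, and cores matching it then imply underestimated ages. Measure the offset, since the site cannot reveal its sign: corals beside rivers can read high too. Analyse edges of archived local adult otoliths with known capture dates, regress Δ14C on formation midpoint, and compare slope and level with the coral. Age error ≈ −(coral − otolith)/|slope|, so 5‰ too high means about two years too young. Judge the counts against the otolith line.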